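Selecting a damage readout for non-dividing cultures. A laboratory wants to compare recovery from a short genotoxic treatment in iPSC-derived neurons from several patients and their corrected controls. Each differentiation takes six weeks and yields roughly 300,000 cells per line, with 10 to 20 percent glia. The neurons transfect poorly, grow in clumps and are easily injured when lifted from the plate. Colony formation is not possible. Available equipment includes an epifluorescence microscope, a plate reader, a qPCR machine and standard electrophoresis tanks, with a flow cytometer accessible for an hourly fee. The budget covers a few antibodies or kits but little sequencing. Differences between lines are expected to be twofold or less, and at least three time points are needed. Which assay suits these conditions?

Use immunofluorescence for γH2AX and 53BP1 foci, fixing the neurons where they grow. It needs no lifting or transfection, uses few cells, and lets you exclude glia with a MAP2 co-stain.

At the final plating, seed about 15,000 cells per well in coated 96-well imaging plates. Untreated cells and four time points in triplicate take 225,000 cells. Polyethyleneimine under laminin helps reduce clumping. For double-strand breaks, start with 1 to 2 Gy or an hour of 5 to 10 µM etoposide, piloting for countable foci, and fix at 0.5, 2, 6 and 24 hours. Add an equal volume of 8 percent paraformaldehyde directly to the medium so the network doesn't peel.

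Take short z-stacks at 40x to 60x and score at least 100 neurons per well blind, skipping clump centres and pyknotic nuclei. Subtract the untreated baseline and report the fraction of peak foci remaining. Keep each patient beside their corrected control, and use at least three differentiations as the replicates, since batch variation can rival a twofold effect.

Call the result foci clearance, since both markers share a pathway and may fade in some genotypes while breaks persist. Before calling repair normal, try neutral comets on each line's spare cells (untreated, 0 and 24 hours). Lifting damage and low sensitivity mean a negative comet won't prove complete repair.

If the agent mainly causes single-strand breaks or base damage, the alkaline comet is more direct, but lifting adds damage and mixes in glia, so try staining for ADP-ribose first. For UV or bulky adducts, measure repair synthesis by EdU incorporation, which works well in non-dividing cells on the same microscope.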